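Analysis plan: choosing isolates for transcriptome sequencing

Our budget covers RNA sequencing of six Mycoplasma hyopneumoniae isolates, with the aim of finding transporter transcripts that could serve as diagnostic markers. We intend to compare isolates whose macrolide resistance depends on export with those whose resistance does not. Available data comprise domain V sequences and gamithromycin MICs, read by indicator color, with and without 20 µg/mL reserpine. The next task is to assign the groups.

Group assignment will wait for new MICs at 5 µg/mL reserpine. The existing dose impairs M. hyopneumoniae growth, so sorting on those results could select for sensitivity to reserpine and misdirect the entire expression comparison. The size of the bias is unknown, which rules out a numerical correction.

The replacement dose rests on limited strain coverage and will be verified in parallel. We will expose about 10⁶ CFU/mL to 0, 5, 10 and 20 µg/mL with constant solvent and no antibiotic. A dose passes only if its culture turns together with the control, at roughly 48 hours, and daily plate counts agree over 96 hours. Failure at 5 µg/mL will require a lower range.

For each isolate, we will calculate MIC without reserpine divided by MIC at the accepted dose. Those repeatedly reaching four or more, preferably without target mutations, will form the candidate group. Unshifted target mutants will be provisional comparators, since pump blockade may be incomplete. Position 2058 mutants with small shifts will be set aside as possibly mixed. Any ABC or MATE expression differences will be reported as associations.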